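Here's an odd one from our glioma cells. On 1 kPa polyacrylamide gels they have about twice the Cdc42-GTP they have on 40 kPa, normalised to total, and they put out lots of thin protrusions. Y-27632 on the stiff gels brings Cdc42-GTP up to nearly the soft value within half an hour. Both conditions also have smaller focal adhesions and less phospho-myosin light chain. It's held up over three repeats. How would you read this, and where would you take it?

I'd read this as ROCK-driven contractility holding Cdc42 down on stiff gels, with either softness or Y-27632 releasing the brake. A response within 30 minutes favours regulation of existing proteins, although the two treatments could still act by different routes.

There are three mechanisms I'd consider, in this order:

- Relaxation makes a GEF available. βPIX is my first candidate because it accumulates in small, nascent adhesions when contractility falls. Active myosin II can also bind and inhibit it and related GEFs through their DH domains, releasing them on relaxation. The evidence for that is mixed, so check it in your line. Knockdown should blunt the rise, though perhaps only partly if several GEFs are freed.
- Tension or mature adhesions sustain a GAP. CdGAP is a reasonable candidate given its links to rigidity sensing. Knockdown should raise Cdc42-GTP on stiff gels and narrow the difference.
- ROCK regulates a GEF or GAP independently of myosin. In that case, inhibiting myosin directly should fail to mimic Y-27632.

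I'd first run both stiffnesses with vehicle, 10 µM Y-27632 or 20 µM para-aminoblebbistatin, sampling at 0, 5, 15, 30 and 60 minutes. If both drugs raise Cdc42-GTP on stiff gels and add little on soft, that supports a shared myosin-dependent brake. If only Y-27632 works, confirm with ROCK1/2 knockdown, since it also inhibits kinases such as PKN2. Then try the reverse with active RhoA on soft gels, which should lower Cdc42-GTP.

Next, test two independent βPIX siRNAs against both softness and Y-27632, with a rescue. Measure Rac1 alongside, since βPIX acts on both. To test release, immunoprecipitate βPIX and blot for myosin IIA and IIB, expecting less myosin per unit βPIX with softness or Y-27632. Active Cdc42 can itself separate them, so check that any loss persists with dominant negative PAK1. If neither βPIX nor CdGAP matters, screen the Cdc42 GEFs and GAPs your line expresses. A Cdc42 biosensor with tagged paxillin would show whether activation starts near adhesions.

Film the protrusions before using them as a readout, because retraction fibres can resemble filopodia in stills, and check that Cdc42 knockdown removes them. Also match ligand coating and cell density across gels, and lyse directly on the gel, since detachment changes GTPase activity.

If the mechanism holds, I'd take it into spheroid invasion in soft, hyaluronan-rich matrix or brain slices, since brain is close to your soft condition.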